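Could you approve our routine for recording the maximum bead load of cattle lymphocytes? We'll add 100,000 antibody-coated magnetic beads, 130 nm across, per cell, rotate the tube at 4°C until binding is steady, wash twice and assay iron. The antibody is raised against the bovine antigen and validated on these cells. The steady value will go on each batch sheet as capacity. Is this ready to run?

Species cross-reactivity would be most people's concern, but your antibody is validated on bovine cells.

What I'd question is that the excess is counted in particles, without knowing how many of them work. In any mixed population the quick reactors leave solution first, and the sluggish remainder can look like an ample reserve. If your beads vary like that, the steady value will be too low, and your sheets will record a property of the bead lot as a property of the cells.

On human T cells and monocytes, similar beads can level off at half of capacity while about 95% remain free, possibly through such depletion. Cattle cells need their own check before you adopt the routine. Run parallel tubes through one to five 30-minute cold incubations, pelleting at 300 × g for 10 minutes and supplying fresh beads each time. Include antigen-negative cells, since background builds up. If later rounds add no specific binding, keep your routine. If they do, write in enough rounds for loading to stop rising.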